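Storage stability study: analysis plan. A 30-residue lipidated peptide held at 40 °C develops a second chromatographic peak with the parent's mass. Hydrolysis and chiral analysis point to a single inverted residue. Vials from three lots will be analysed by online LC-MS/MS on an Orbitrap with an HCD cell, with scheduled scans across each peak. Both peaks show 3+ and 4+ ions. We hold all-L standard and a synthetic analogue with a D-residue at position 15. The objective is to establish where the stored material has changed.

**1. Fix the precursor charge before using any study vial.** Compare the position 15 analogue with the standard at both charges, using steps 2 to 4. Keep the charge that gives a clear gain near y15²⁺ or y14²⁺. We expect this to be 4+. Lower proton mobility might seem to favour 3+, but that precursor can fragment thoroughly and still conceal the site. Sequence coverage will therefore not decide the choice. This check also matters because the approach rests on one peptide and one instrument.

**2. Set the energy.** Begin at 20% normalised collision energy and explore 15–30%, choosing the best contrast between analogue and standard even if signal is lower. Expect differences to fade by about 40%.

**3. Acquire and normalise.** Collect about twenty spectra per sample with identical settings, repeating injections as necessary. Match b and y ions within 10 ppm, keep fragment charges separate, and divide each intensity by the sum of all matched fragments in that spectrum.

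**4. Compare.** For each y²⁺ ion, calculate ΔI = mean normalised sample intensity − mean normalised standard intensity, and run a t-test against replicate scatter. The b and y³⁺ ions are less informative and will not determine the assignment.

**5. Locate.** Plot ΔI along the chain for each lot. The strongest significant increase, at y(n), marks cleavage after residue 30 − n. The candidates are that residue and the preceding one. Because the offset varies, report a window of about three residues.

**6. Verify.** Independent standard runs must give ΔI near zero. Confirm the assignment with a matching synthetic epimer.

**7. State the limits.** Co-eluting parent weakens the change, and detection below about a quarter epimer is unproven. A flat profile will be reported as inconclusive, since sites outside roughly the middle third may go unseen.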